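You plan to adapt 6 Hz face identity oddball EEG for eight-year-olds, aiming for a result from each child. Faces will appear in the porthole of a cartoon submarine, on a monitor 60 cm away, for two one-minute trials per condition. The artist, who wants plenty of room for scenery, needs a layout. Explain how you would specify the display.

The layout puts pressure on the size of something that must be told apart from similar things at a glance. Scaled down, such images remain visible, but their differences may become too fine to pick out quickly. A cramped porthole could thus depress the identity response, and a limit of the display would be reported as immature face perception.

In young adults, 3° faces leave only about one in seven significant across five fixation positions, with no evident freedom from fixation effects, and detection levels out near 6.7°. For children, this is a suspicion to check.

I would specify faces at least 7 cm tall, about 6.7°, with room to go larger. I would pilot 6.7°, 8.5° and 12°, comparing detection of the identity response rather than the base response, and adopt a size beyond which it stops rising. Fixation would start just below the nasion, with other positions tried for any child who misses significance.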